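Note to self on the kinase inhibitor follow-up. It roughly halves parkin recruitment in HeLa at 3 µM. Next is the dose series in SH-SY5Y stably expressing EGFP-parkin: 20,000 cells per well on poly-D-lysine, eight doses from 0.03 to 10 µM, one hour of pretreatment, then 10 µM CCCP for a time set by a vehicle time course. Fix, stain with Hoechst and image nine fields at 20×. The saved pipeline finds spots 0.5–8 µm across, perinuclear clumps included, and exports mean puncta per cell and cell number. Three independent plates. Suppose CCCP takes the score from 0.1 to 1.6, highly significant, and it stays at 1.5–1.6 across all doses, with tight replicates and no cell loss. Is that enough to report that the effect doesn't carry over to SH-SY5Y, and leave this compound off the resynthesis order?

A flat result would have several things in its favour. The doses extend to more than three times the concentration active in HeLa, the plates are independent, and stable cell numbers argue against selective loss of affected cells. The rise from 0.1 to 1.6 also shows that the pipeline detects the response to CCCP. It does not show that the pipeline would detect a halving of that response, which is the effect being sought.

The score counts objects, regardless of how much parkin each contains once it passes the detection threshold. Depolarized, parkin-coated mitochondria tend to gather near the nucleus, and in a small SH-SY5Y cell an 8 µm spot can encompass much of that population. A mean of 1.6 is consistent with responding cells having just one or two clumps. A clump holding half as much parkin could still count as one. Weaker recruitment could even leave mitochondria less clustered, raising the count in some cells while others drop to zero. Real inhibition could therefore give the same flat line as an inactive compound, and tight replicates would not distinguish them.

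The vehicle time course does not remove this risk. If it is used to pick the time of maximum count, it may select a plateau at which slowed recruitment has caught up. None of this shows that the compound works in SH-SY5Y, but it leaves little doubt that the count alone cannot support the negative claim.

The result would not be enough, so the compound should stay on the order for now. Choose a CCCP time at which recruitment is still rising, and score both the time course and the dose series by the fraction of each cell's EGFP intensity in spots and clumps, including nonresponding cells. If that measure is also flat, with an interval excluding anything near a halving, report no comparable effect up to 10 µM and drop the compound.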